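A measurement of one property cannot distinguish things that share it, and we usually report the one we expected.

In plants with several related genomes, PCR is used to detect an uninterrupted gene. When insertions disrupt both true copies, the primers may amplify a related locus instead. Its product has the expected length, so the plant is wrongly credited with an intact copy.

On antibody blots of damaged cells, a small band can suggest that focal adhesion kinase has been cut. Yet some cells newly make FRNK, a protein matching the kinase's tail. It appears where a fragment might, so synthesis is read as breakdown.

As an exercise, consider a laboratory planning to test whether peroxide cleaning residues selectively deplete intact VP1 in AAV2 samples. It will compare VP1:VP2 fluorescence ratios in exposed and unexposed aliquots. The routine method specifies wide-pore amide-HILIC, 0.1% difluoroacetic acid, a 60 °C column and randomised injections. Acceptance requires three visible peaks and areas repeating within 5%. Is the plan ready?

The solution begins with noticing that retention time alone identifies each protein, so coeluting material takes its neighbour's name. The VP2 window matches the expected band, while VP1 entering it matches the related locus or FRNK. Even the controls would look short of VP1, and the size of any depletion would be unreliable. Both acceptance criteria could still be met.

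The plan therefore needs changing. Unlike the stray PCR product, the intruder is something we want to measure, so it must be separated and kept. For AAV2, overlap at 60 °C can roughly halve the ratio, and cooling is known to improve resolution. Run near 25 °C with a shallow gradient, allow for later elution, and require near-baseline VP1/VP2 separation. Because oxidation might shift peaks, cross-check exposed samples by intact mass spectrometry.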